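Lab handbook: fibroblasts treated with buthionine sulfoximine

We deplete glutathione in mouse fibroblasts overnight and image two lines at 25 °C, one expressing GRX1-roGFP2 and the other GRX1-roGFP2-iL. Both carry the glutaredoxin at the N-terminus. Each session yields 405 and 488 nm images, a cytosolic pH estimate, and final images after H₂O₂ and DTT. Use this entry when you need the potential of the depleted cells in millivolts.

1. **Enter the fusion midpoints as E°′.** Use −290 mV for GRX1-roGFP2 and −243 mV for GRX1-roGFP2-iL. Attaching glutaredoxin can change the sensor's disulfide stability, catalyst or not, and the usual −280 mV makes GRX1-roGFP2 results about 10 mV too oxidizing.
2. **Verify them when possible.** Support is limited, especially for the small iL shift. Titrate free and fused proteins in parallel for 2–3 hours in degassed pH 7.0 buffer, using the DTT couple (−323 mV) for roGFP2 and the lipoate couple (−290 mV) for iL.
3. **Calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)].** R is the background-corrected 405/488 ratio, and k is oxidized over reduced intensity at 488 nm. Take k and the endpoints from cells, because in vitro values do not transfer.
4. **Calculate E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7).** Record the midpoint and pH so others can compare.
5. **Cross-check the two lines.** Outside roughly 10–90% oxidation a sensor becomes unreliable, so favor the one within range.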